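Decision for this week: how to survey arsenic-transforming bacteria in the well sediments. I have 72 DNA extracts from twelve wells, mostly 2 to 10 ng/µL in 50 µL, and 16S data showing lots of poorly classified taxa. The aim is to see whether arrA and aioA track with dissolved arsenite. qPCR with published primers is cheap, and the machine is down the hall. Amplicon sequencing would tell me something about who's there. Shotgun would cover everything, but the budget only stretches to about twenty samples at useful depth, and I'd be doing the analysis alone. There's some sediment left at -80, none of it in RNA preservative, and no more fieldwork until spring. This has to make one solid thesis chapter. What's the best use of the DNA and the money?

I'd put the money into shotgun sequencing a subset, then run qPCR on all 72. Published arrA and aioA primers miss many lineages and can amplify related genes, so with your unfamiliar taxa, qPCR alone could give a misleading trend.

1. Quantify by Qubit, and reserve 25 µL of each extract and the qPCR budget first.
2. Sequence about 16 to 18 samples covering all twelve wells and the arsenite range, plus a blank. Aim for 10 Gb each, using 10 to 20 ng in a low-input library.
3. Keep the analysis gene-centred. Search reads with DIAMOND, normalise to single-copy genes, assemble with MEGAHIT and check hits in a tree containing ArxA and other molybdoenzymes. Leave binning as optional.
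4. Compare primers with the recovered sequences and redesign for the dominant clades where needed. Run both genes and 16S with standards, checking inhibition by dilution.
5. Model abundance against arsenite with well as a random effect, because you have only twelve independent sites. Include iron or redox if measured.

If sequencing would take too long, use published primers and sequence the amplicons to show what you counted. That is also the fallback if the genes prove too rare to assemble.

Keep the sediment frozen for repeat extractions. If it was frozen promptly, it may still yield RNA, but the chapter can stand on genetic potential.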